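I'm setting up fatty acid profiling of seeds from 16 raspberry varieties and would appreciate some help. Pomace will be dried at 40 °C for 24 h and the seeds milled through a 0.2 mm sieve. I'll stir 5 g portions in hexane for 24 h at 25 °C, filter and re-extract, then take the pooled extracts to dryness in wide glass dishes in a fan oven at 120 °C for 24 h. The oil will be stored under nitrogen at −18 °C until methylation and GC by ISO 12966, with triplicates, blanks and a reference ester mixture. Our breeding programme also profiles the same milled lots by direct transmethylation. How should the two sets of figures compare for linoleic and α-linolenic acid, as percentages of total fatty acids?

They are unlikely to agree. Your extracted oil should show clearly less α-linolenic acid than direct transmethylation does, and probably less linoleic acid too, with palmitic, stearic and oleic acids correspondingly inflated. The cause is the 24 h in a fan oven at 120 °C.

You might suspect the hexane of recovering fatty acids selectively, since it leaves some polar lipids behind. However, nearly all the seed's fatty acids are in triacylglycerols, which hexane extracts well from finely milled material and does not damage at 25 °C. That step should make only a small difference.

The oven is another matter. Raspberry seed oil is roughly 50–55% linoleic and 25–35% α-linolenic acid. Once the solvent has gone, you will have a thin layer of highly unsaturated oil in hot, moving air, which amounts to an accelerated oxidation test. Its tocopherols will probably protect it for a few hours at most. The oxidised and polymerised chains will then be missing from the normal methyl ester peaks.

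α-Linolenic acid oxidises roughly twice as fast as linoleic acid, so its share will fall most. Because the figures are normalised to the surviving fatty acids, linoleic acid may look fairly steady at first and then fall as oxidation advances. The losses will vary with film thickness and antioxidant content, so even the ranking of varieties could change.

Nitrogen storage afterwards cannot reverse this. Triplicates may agree while all being wrong, and the blanks and reference esters will not reveal the damage.

Remove the hexane on a rotary evaporator at 35–40 °C and finish under nitrogen, which also avoids putting flammable vapour in an oven. If you need an oven-dried mass for oil yield, use a separate, solvent-stripped portion. With that change, the two methods should agree closely.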